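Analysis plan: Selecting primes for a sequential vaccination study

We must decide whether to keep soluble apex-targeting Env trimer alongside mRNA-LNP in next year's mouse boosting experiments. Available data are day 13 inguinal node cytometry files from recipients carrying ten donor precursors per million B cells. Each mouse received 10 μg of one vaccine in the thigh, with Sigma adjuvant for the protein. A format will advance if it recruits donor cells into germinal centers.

The protein was tested only in muscle, where this formulation can miss rare precursors that it would prime intraperitoneally. These files therefore cannot justify dropping it.

Before selection, we will give matched recipients the same protein dose intraperitoneally and measure epitope-specific donor cells as a percentage of splenic germinal center B cells on days 8 and 13. The existing protein arm will serve as a route control. Splenic recruitment will qualify the protein as an intraperitoneal prime. Because evidence for this effect is narrow, conclusions will apply only to our mouse regimens.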